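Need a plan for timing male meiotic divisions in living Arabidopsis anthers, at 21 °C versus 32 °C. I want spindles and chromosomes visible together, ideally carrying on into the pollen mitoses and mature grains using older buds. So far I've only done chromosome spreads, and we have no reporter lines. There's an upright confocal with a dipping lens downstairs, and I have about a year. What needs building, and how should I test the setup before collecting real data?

Request an existing dual reporter now, since building one could take half your year. I'd ask the Schnittger lab about RPS5A-driven TagRFP-tubulin combined with a GFP histone, and follow the live anther method of Prusicki and colleagues (2019, eLife). Their KINGBIRD line labels REC8, which suits prophase, but you need a histone to follow both divisions.

Treat pollen as a separate experiment using staged buds, because development takes days and meiotic reporters may fade. Check for filaments at each stage immediately. You may need tubulin and histone under a microspore-active promoter. In mature grains tagged tubulin tends to stay diffuse, so start building LAT52::mCherry-MBD (the MAP4 microtubule-binding domain) with LAT52::H2B-GFP, choosing moderate expressers to limit bundling. Marker performance varies between labs, so check against anti-tubulin staining, and test separately for the pollen mitoses. Avoid 35S.

While crossing and bulking, practise anchoring buds in agarose-solidified apex culture medium, removing one sepal and submerging them. Then run these tests:

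- Confirm that fertility, pollen viability, germination and spreads match wild type at both temperatures.
- Start with stacks every 10 to 15 minutes in prophase and 3 to 5 minutes during divisions, checking that imaged buds reach tetrads alongside minimally imaged controls.
- Measure temperature beside the bud with the lens immersed, as it draws heat away, and control evaporation.
- Pilot 32 °C early, since it can disrupt meiosis, and score failures separately.

Aim to collect data by month seven, timing nuclear envelope breakdown to each anaphase in about 10 anthers from at least five plants per temperature. If older anthers prove opaque, use released microspores and DAPI staging.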